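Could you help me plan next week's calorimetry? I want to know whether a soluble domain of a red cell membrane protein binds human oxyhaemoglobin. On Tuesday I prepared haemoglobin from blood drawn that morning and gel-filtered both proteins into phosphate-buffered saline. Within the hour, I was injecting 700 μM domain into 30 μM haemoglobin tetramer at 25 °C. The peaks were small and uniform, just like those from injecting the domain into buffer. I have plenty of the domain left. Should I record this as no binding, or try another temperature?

The usual approach is to read a trace that matches its blank as no detectable binding, and its flaw is that a complex can form while releasing almost no heat. A second temperature and an independent assay address that, and they are the right next steps for you.

They would be premature if your oxyhaemoglobin had stood overnight at around 1 mM tetramer or more without reductant. That treatment can abolish binding, probably through oxidative damage, and calls for new protein. Yours was prepared that day and used at 30 μM straight after gel filtration, so you can proceed in the same buffer with nothing added.

1. Subtract the domain-into-buffer blank from Tuesday's integrated heats. Check that the remainder shows no trend from the first injections to the last.
2. Prepare both proteins as before and measure their concentrations. Keep to 700 μM domain and 30 μM tetramer, and use the column buffer for all dilutions.
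3. Repeat the titration at 15 °C and 35 °C, with a separate blank at each temperature. Binding enthalpy usually changes with temperature, so an interaction that is silent at 25 °C may appear on either side of it.
4. If a curve emerges, fit it for affinity, enthalpy and stoichiometry. With haemoglobin in the cell, one domain per αβ dimer corresponds to two domains per tetramer.
5. If the traces stay flat, run a pull-down with immobilised domain, including beads alone as a negative control and a known haemoglobin binder as a positive control. NMR is a good alternative if you can label the domain, since it detects complexes too weak to survive washing.

If the independent assay is positive, report an interaction that calorimetry could not quantify. If everything is negative, report no detectable binding, and state the buffer, concentrations and temperatures you tested.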